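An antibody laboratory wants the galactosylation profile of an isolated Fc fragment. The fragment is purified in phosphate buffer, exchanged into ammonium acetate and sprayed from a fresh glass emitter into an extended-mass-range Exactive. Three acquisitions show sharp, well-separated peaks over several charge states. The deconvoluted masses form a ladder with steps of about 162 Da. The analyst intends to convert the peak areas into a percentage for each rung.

The calculation follows from how molecules become peaks. A glycoform g of mass M(g), carrying z protons, appears at

m/z = M(g)/z + 1.00728.

Its total signal is approximately k × c(g), where c(g) is its concentration and k is a response factor. If a fraction a(g) carries bound acid, the signal remaining at its true mass is

S(g) = k × c(g) × [1 − a(g)].

That last factor matters when trifluoroacetic acid (TFA) is used. Signal moves into satellites spaced by 113.993 Da, which resemble further glycoforms. On Exactive instruments, maximum in-source activation may fail to remove them, making minimum-energy All Ion Fragmentation the better choice.

This sample, however, passes from phosphate into ammonium acetate and through a fresh emitter. It never meets TFA, and its sharp ladder follows the hexose spacing. The TFA term is therefore zero, leaving S(g) = k × c(g). If closely related forms respond similarly, k cancels:

Percentage of g = 100 × S(g)/ΣS.

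This is the usual normalization, and the analyst can apply it with the existing settings.

1. Average a stable stretch of spray from each acquisition.
2. Deconvolute with the same parameters, including every substantial charge state, because each glycoform's signal is distributed among them.
3. Match each mass to the protein plus candidate glycans, accounting for disulfides and terminal processing. Use average masses consistently if isotopes are unresolved.
4. Retain distinct peaks that exceed a fixed threshold in all three acquisitions.
5. Integrate them, apply the formula, and report the mean and spread.

Because Fc has two glycosylated chains, each rung represents their combined composition. Reading the added hexoses as galactose is a reasonable proposal, which mass alone cannot prove. Released-glycan analysis can check both that assignment and the average galactosylation.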